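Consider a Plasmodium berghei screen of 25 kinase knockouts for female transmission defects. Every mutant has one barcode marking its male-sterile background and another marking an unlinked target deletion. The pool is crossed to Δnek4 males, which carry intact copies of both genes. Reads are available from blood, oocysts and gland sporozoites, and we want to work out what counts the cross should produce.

Ordinarily one validates the background in blood, which misses effects after fertilization. Meiosis yields four equally frequent products, carrying neither barcode, target only, background only, or both. Assuming neutral targets, give background carriers relative success v. Background reads then scale as 2v and target reads as 1 + v, so the background share is 2v/(1 + 3v). Neutrality gives 50%, and v below one gives less.

Therefore calculate background/(background + target) per replicate and stage, rejecting donors with low or erratic mosquito values. Expect those from Δmap2 and prefer Δhap2, but pilot it, since evidence is thin.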